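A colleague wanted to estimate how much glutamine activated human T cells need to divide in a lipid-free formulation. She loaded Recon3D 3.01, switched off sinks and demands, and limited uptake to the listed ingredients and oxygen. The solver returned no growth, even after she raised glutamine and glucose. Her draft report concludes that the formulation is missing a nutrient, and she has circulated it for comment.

The conclusion does not follow, because this release fails on lipid-free media regardless of cell type. Its phospholipids are assembled from stand-in acyl groups called Rtotal, Rtotal2 and Rtotal3, which are disconnected from the fatty acids it synthesises. Extra glutamine cannot bridge that break. The default triglyceride sink masks it, but restoring the sink would provide fictitious fuel and could distort the glutamine estimate.

She should keep her bounds and insert the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, together with Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. If she has a T cell fatty acid profile, it should replace the assumed equal ratio, with CoA kept balanced.

Next she should probe all four donors with temporary demands, checking that the octadecadienoyl species does not depend on dietary linoleate. Once phospholipids and biomass form, she should close all uptake and rule out free ATP or carbon. She can then repeat the glutamine scan and check it by titration in culture, since feasibility alone does not establish accuracy.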